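A fly geneticist naturally assumes that the repressor Gal80 keeps everything dark outside the cell clones chosen for labelling. With a common eye driver, however, the larval optic nerve glows anyway, for unknown reasons, and can be scored as a stray clonal axon. Whenever an off state is taken on trust, whatever escapes it is misassigned.

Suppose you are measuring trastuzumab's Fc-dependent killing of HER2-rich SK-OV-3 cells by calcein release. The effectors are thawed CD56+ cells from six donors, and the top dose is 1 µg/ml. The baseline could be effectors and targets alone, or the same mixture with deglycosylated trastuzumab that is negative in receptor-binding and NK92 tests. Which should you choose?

Glycan removal is the trusted repressor here, and killing by sensitive primary cells is what escapes. The resemblance is only one of pattern, and the killing may come from many weak Fc contacts. A nerve can be recognised and excluded by its anatomy, but all released calcein looks alike, so you need separate wells to identify true background.

Choose effectors and targets alone. Deglycosylated trastuzumab starts killing near 10 ng/ml, with roughly 200-fold lower potency, and reaches about 40% of the parent's lysis at your top dose. Subtracting it makes the parent look less effective than it is.

1. Rest the effectors overnight, then use five per target for three hours.
2. Titrate both antibodies within each donor, in tenfold steps from 0.0001 to 1,000 ng/ml.
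3. Subtract antibody-free lysis from both curves.
4. Check the control's purity, because traces of glycosylated antibody could also explain its activity.
5. Describe it as silent only at concentrations where it matches the baseline.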